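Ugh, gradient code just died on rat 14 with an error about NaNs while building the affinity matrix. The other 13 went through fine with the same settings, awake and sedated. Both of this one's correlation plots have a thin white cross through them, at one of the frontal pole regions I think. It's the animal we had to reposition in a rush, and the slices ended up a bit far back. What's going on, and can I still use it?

Most likely that frontal pole region fell outside your slices. With no usable voxels, its time series is empty or constant, so its correlations are undefined. That gives a row and column of NaNs, which is your white cross, and breaks the affinity calculation. The rat is very probably still usable.

To confirm, find the region whose time series has NaNs or zero variance, and overlay the atlas and brain mask on the mean functional image. If the region was actually imaged, fix the mask or registration and extract again. Check its neighbours and the opposite side too, since partly covered regions can be noisy without throwing errors. Requiring at least half the voxels to be covered is a reasonable rule.

If it really is missing, drop that row and column from all 14 rats in both conditions, and rerun, rebuilding any alignment template on the same regions. Losing one region should change little, which you can check against your existing results for the 13. Don't replace the NaNs with zeros, because an artificially disconnected region can distort the gradients.

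If several regions are missing, or the frontal pole is central to your question, keep the full atlas with 13 rats as the main analysis and report the reduced version with all 14 alongside it.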